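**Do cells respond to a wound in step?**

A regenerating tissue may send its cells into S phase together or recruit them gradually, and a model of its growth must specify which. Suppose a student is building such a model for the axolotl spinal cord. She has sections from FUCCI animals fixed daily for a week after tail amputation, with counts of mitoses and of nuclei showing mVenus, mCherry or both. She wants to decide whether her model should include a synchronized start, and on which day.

It is tempting to place the start wherever double-positive nuclei peak. However, axolotl FUCCI produces that combination twice, at G1/S and from late G2 through mitosis. A wave of approaching divisions can thus resemble a wave of S phase entry.

Replication history distinguishes them. In a new series, supply EdU until fixation for longer than G2 plus M, which takes around 9 hours in this tissue. Labeled daughters must not have time to reach G1/S. Count mitoses separately, then assign EdU-positive double-positive nuclei to G2/M and EdU-negative ones, which have yet to replicate, to G1/S. For each day, calculate:

G1/S fraction = double-positive fraction × EdU-negative share of that class

Unlabeled mitoses reveal too short a pulse, while many labeled mVenus-only nuclei reveal too long a one.

A synchronized start is supported if the corrected fraction peaks briefly as G0/G1 falls, ahead of rises in S/G2 and mitosis. That peak supplies the model's date. Evidence across laboratories is mixed, so confirm the two windows in your own material by imaging complete cycles.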